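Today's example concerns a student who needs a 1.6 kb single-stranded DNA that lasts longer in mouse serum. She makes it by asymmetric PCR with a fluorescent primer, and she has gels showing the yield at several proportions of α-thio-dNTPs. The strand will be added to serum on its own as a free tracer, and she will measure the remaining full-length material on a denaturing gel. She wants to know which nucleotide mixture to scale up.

You may recall that a strand like this needs restraint when it serves as the scaffold for wireframe origami. There, survival is best at about 15–20% α-thio-dNTPs, because heavier substitution spoils folding long before it stops the polymerase. The misfolded particles then degrade readily.

But look at what she is doing with hers. It enters the serum alone, and her readout is simply its length. There are no staples to bind and no particle to assemble, so the folding limit has nothing to act on.

She can therefore make the ordinary choice, which is to take the highest proportion that still supplies enough clean, full-length product. Phosphorothioate linkages generally slow nuclease attack, and her yield gels already show what each increase costs. She should substitute all four nucleotides equally, pool as many reactions as she needs, and gel-purify the strand.

Then she should incubate it beside an unmodified strand in the same serum and divide each full-length band intensity by its value at time zero. That tells her whether the protection is sufficient for her purpose.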